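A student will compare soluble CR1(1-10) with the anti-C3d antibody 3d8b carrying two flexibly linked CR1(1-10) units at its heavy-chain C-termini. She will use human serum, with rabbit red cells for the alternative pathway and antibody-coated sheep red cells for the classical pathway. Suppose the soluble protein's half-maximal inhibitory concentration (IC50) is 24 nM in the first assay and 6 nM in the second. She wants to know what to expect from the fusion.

Should she expect IC50s of 12 nM and 3 nM?

Not by simply halving. In human serum, these fusions are roughly 6 to 12 times as potent per mole as the monomer in the alternative pathway, which suggests about 2 to 4 nM in the rabbit-cell assay. The extra gain probably reflects both units binding C3b together, though the antibody scaffold or its C3d binding could contribute.

Can she apply the same factor to the sheep-cell assay?

She cannot. The fusion inhibits the classical pathway potently, but the large gain does not appear there, so predicting 0.5 to 1 nM would overrate it. Nor is a gain of exactly two assured.

How should she obtain figures to work with?

She should titrate both proteins together in each assay, in moles of intact protein and under matching serum conditions. She then divides monomer IC50 by fusion IC50 and compares the results between pathways. Where they differ, the first thing to try is a separate expectation from each ratio, so she should plan to record two potency figures.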